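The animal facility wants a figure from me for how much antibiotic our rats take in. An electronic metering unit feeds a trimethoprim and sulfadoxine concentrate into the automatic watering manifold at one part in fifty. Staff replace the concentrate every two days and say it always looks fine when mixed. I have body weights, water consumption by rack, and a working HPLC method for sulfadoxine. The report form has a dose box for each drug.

My sulfadoxine method can fill only one box. Using the label for the other assumes that trimethoprim stays dissolved at fifty times drinking strength and travels through the manifold intact. In pumped systems it can arrive at around 5% of target with the sulfonamide near normal, and a good-looking concentrate doesn't exclude that. I have no evidence for these racks, so I can't use that percentage as a correction either.

My priority is therefore a trimethoprim assay on water from the cage valves. I'll test the concentrate in facility water at room temperature for the full 48 hours. Then I'll measure both drugs in the reservoir and at several valves, before each change and around 1, 4, 8 and 12 hours after it.

Measured over target gives me recovery. If trimethoprim alone stays low, I'll check the reservoir result to locate the loss, try weaker concentrate at a higher feed rate, and measure again.

Each daily dose will be valve mg/L times L/kg drunk, summed across intervals. Until then, the trimethoprim box says "not determined".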